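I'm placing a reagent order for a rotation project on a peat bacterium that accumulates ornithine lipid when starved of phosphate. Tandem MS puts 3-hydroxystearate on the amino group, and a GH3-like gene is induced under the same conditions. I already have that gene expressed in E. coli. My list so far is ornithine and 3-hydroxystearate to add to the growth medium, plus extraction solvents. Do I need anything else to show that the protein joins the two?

Order ordinary stearate and palmitate, ATP, MgCl₂ and Triton X-100, and start in crude lysate. Living E. coli may show no product from a working enzyme, and fatty acids you feed it get converted to acyl-CoA. Sonicate each acid separately with Triton, then incubate with lysate, ornithine, 5–10 mM ATP and 10 mM MgCl₂ at pH 8 and 30°C for 30–60 minutes. Compare extracted products against empty-vector reactions by LC-MS. The unhydroxylated acids matter because the hydroxy substrate may barely register. That preference is known from just one enzyme, so run both kinds.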